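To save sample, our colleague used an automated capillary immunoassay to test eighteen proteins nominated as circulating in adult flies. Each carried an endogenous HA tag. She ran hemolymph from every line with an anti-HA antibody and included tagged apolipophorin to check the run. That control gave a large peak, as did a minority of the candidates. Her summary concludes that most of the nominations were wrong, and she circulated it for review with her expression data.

The conclusion needs a measurement she has not yet made, which is how often this assay detects a protein that really circulates. Capillaries still depend on a tag that can disturb secretion or be processed away, and scarce proteins still vanish into background. Apolipophorin is too abundant to expose those losses. Limited experience with GFP blots suggests that half or more can be missed, but her instrument needs its own estimate.

1. Above all, she should assemble at least five independently established circulating proteins with similar endogenous HA tags, spanning the candidates' abundance, size and processing.

2. She should run these exactly like the candidates, adding untagged flies for background and an intracellular HA line for leakage.

3. A line counts only if it gives a reproducible peak at the expected size, absent from untagged flies and exceeding leakage. Everything else is "not detected, inconclusive."

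4. With k of n controls detected, sensitivity is s = k/n and the false-negative rate is 1 − s. Controls without peaks remain in n. If none appears, troubleshooting comes first.

5. She should report the 95% Wilson interval, [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84).

6. Her confirmations should be compared with 18 × s. A similar count is compatible with good nominations but proves no missing protein. A much smaller count suggests false nominations or controls that are easier to see.

7. A Mann–Whitney test on transcript levels of detected and undetected lines will check whether expression tracks detection. She should not presume that it does, or reject a candidate because it is highly expressed yet gives no peak.

For important missing candidates, she can try enrichment or tagged overexpression in the source tissue, remembering that overexpression shows only an ability to enter circulation. Until the panel is run, her summary should claim only the individual positives.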